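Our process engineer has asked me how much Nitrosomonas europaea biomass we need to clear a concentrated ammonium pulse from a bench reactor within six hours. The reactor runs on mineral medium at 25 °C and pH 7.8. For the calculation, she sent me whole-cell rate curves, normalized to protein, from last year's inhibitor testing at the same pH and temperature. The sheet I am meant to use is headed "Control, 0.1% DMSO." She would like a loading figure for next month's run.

These rates exist because a screen needed controls matched to its solvent, so they describe cells in DMSO. Our reactor will contain none. At 0.1%, DMSO can leave growth intact yet cut both apparent Km and Vmax by about 10% to a third. N. europaea seems to suffer less than Nitrosospira multiformis, but I can't assume it escapes.

A concentrated pulse keeps the cells near saturation, where the required biomass scales as 1/Vmax. If Vmax is a third too low, I would specify about 50% too much biomass. Checking at low ammonium would miss this, since Vmax/Km hardly changes. Reports of the effect are mixed, so I need our own measurement before giving a firm figure.

1. I'll tell her that the existing parameters are solvent-specific and likely underestimates, and agree on a tolerance, perhaps 10%.

2. I'll prepare four independent washed cultures and give half of each 0.1% DMSO, leaving the other half solvent-free. Both halves get simultaneous substrate series through to saturation at reactor pH and temperature.

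3. I'll fit each series to v = Vmax × S/(Km + S), keeping S and Km in total ammonium to match her pulse.

4. For each parameter, I'll log the paired DMSO-to-solvent-free ratios and calculate exp(mean ± 3.18 × SD/√4). Last year's sheet is admissible only if both 95% intervals stay within our tolerance. Merely failing to find a significant difference won't do.

5. I'll size the load from the solvent-free fits. Assuming constant biomass, steady pH and ample oxygen, integrating the rate law gives X = [S0 − Sf + Km × ln(S0/Sf)]/(Vmax × T). Here X is cell protein per volume, S0 and Sf are the starting and target concentrations, and T is six hours.

6. I'll calculate X for each culture and send her the mean and confidence interval, with any measured solvent bias on its own line.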